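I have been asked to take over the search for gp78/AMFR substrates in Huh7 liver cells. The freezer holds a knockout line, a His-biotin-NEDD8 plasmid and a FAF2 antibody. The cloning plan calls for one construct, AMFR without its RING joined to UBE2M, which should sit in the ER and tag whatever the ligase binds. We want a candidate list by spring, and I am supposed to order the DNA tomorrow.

Our only construct still carries the whole multipass region. Such a fusion can be expressed and barely label anything, whereas short cytosolic pieces can tag even membrane-anchored FAF2. I will therefore order CUE alone and CUE through G2BR as UBE2M fusions too. All three go into the knockout with tagged NEDD8, beside unfused AMFR. I will check expression, total NEDD8 conjugates and FAF2 modification, and advance only fusions that pass both activity tests. If we can afford just one, it will be CUE through G2BR.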